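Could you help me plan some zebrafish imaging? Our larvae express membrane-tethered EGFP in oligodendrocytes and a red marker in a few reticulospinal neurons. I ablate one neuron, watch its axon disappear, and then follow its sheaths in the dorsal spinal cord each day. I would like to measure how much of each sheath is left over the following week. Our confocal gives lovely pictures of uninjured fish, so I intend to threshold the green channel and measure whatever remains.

Thresholding confocal stacks is the standard route, but it treats anything too dim to detect as gone. A sheath that has lost its axon can become bright beads connected by very thin membrane, and dropping those connections would probably make your fish appear to lose more myelin than they do.

I would use two-photon excitation at 920 nm from the pre-ablation image onward. Start with a few already ablated larvae, and choose power, averaging, and threshold so that faint connections clear the background. In the main experiment, overlay each day's stack on the original trace. Wherever beads seem separate, turn up the contrast and step through the planes. Measure connected beads as a single sheath, taking off only shortened tips and, as a convention, gaps without signal longer than roughly 1.5 µm. Divide by starting length and multiply by 100.

This advice rests on qualitative observations in cortex, and even two-photon may overlook membrane. Test it in your larvae by imaging affected and healthy sheaths on both instruments during one mounting. If confocal comes up short only on affected sheaths, that difference estimates your bias.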